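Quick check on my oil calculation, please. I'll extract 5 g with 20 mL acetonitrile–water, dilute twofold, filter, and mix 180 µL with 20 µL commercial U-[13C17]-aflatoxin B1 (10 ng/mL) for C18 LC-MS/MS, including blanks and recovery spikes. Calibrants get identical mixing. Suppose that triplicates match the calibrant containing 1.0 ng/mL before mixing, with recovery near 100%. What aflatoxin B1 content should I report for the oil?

The first thing I notice is that the labelled standard coelutes with native aflatoxin B1. That is why it corrects ion suppression so well, but it also means that any unlabelled toxin in the standard, or any overlap between channels, would land right under your analyte peak. Could that be large enough to matter?

With all 17 carbons labelled, the protonated precursors are at about m/z 313 and 330. A quadrupole separates those easily, and the native isotope envelope contributes essentially nothing 17 mass units up. As for impurity, your vial contains 1.0 ng/mL of label and 0.9 ng/mL of native toxin. Even if the standard contained 1% unlabelled material, a generous allowance for a commercial product, it would add only 0.01 ng/mL, or about 1% of the signal. The calibrants receive the same addition, so it cancels when you match against them, and a blank containing the standard would reveal it. It won't change your result.

Next is the mixing step. Adding 20 µL to 180 µL dilutes the sample to 90%, but the calibrant is diluted identically and you quoted its concentration before mixing. Your diluted, filtered extract therefore contains 1.0 ng/mL, with no further factor needed.

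Undoing the twofold dilution gives 2.0 ng/mL in the original extract. Oil and aqueous acetonitrile mix very little, so 20 mL is a reasonable extract volume, and that gives 40 ng in total. Dividing by 5 g of oil gives 8.0 ng/g. The label goes in too late to correct for extraction losses, but your recovery spikes are near 100%, so no adjustment is needed there.

Report the oil as containing 8.0 µg/kg aflatoxin B1.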